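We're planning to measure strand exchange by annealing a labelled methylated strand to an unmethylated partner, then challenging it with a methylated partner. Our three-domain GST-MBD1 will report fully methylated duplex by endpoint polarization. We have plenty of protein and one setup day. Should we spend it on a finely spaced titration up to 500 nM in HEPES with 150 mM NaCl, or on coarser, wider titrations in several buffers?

Your readout depends on a protein with repeated domains letting go of a near match. Joined domains tend to be bad at letting go, because even feeble charge interactions become substantial when several act together. Finer spacing can't separate two binding curves that lie on top of each other.

The near match here is your hemimethylated starting duplex. If the reader already binds it fully, swapping strands will add no signal, and you'd conclude that little exchange takes place.

Choose the wider survey, and make salt the variable. Without competitor DNA, whose value is untested, tandem MBD1 can show essentially no methylation preference at 150 mM NaCl. Nonspecific electrostatic binding is the probable cause. Your two duplexes should be distinguishable around 400 mM NaCl with 1.5 µM reader, and the first plan reaches neither figure. This hasn't held uniformly across labs, so let the setup day test it on your sequence.

Prepare both duplexes as pure standards at 10–20 nM, and titrate to several micromolar reader at 150, 300, 400 and 500 mM NaCl. Pick a salt level that spreads the dissociation constants widely while nearly saturating the fully methylated duplex. With reader near their geometric mean, confirm that known mixtures respond linearly, including the unlabelled strands that your samples will contain.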